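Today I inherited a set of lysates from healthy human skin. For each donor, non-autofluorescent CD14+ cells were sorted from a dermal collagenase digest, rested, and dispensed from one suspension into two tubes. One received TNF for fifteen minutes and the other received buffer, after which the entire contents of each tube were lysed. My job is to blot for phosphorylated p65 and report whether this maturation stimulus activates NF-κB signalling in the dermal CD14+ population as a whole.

My first thought is whether the two samples contain the same kinds of cell. That becomes a problem when digested dermis is compared with crawl-outs. The digest's CD14+ gate includes CD1c− macrophages and CD1c+ dendritic cells, but essentially only the dendritic cells leave tissue. Their differences then pass for maturation unless CD14+CD1c+ cells are sorted from both sources. Labs disagree on how clean that separation is, so in such a design I would check it by staining the emigrants and the residual dermis.

These tubes, though, were filled from one suspension and lysed whole. Nothing had to migrate to be measured, and neither subset could be left behind. The mixture is the same on both sides, and the question concerns that whole mixture.

The existing sort is therefore suitable. I will run each donor's pair on the same gel, normalise phosphorylated p65 to total p65, and compare TNF with buffer across donors. I will report any increase as a response of total non-autofluorescent CD14+ cells.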